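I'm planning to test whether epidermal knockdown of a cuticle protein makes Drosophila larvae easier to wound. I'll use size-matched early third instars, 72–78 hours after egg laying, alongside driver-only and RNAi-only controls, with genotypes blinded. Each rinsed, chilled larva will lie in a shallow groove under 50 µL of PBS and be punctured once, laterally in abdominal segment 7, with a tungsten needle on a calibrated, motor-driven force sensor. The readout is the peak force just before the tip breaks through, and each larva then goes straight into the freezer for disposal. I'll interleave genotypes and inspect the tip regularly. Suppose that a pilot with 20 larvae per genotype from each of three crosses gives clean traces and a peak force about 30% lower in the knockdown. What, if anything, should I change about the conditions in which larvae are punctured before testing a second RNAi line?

Your measurement is complete at the moment the tip breaks through, which removes most of the reasons to worry about the puncture conditions. PBS over an open wound could dilute hemolymph or interfere with clotting, and chilling could slow repair. Those would matter if you were scoring healing or survival, but your larvae go straight into the freezer, and nothing after the puncture can alter a peak already recorded.

What happens beforehand is more relevant. Temperature and hydration can affect cuticle mechanics, and chilling changes muscle tone, so the absolute force may differ from that in a warm, crawling larva. But all your genotypes get the same treatment, and interleaving should spread any drift evenly among them. The drop also prevents drying, which could otherwise affect a defective cuticle more than a normal one. It is conceivable that the knockdown takes up water differently, but larvae already live in wet food, and PBS is close enough to their internal osmolarity that I would expect little swelling during a puncture. Surface tension on a fine needle should contribute only a small force, common to all groups.

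The other likely ways to get a false difference are covered. Matching age and size limits differences in cuticle development, the fixed site limits regional variation, and the groove restrains rolling. A blunting tip would raise the force over time, but you inspect it, and with interleaved, blinded genotypes it should not single out the knockdown. Clean traces across three crosses also argue against a misread peak or one odd vial, assuming the reduction appears in each cross and against both controls.

The main remaining uncertainty is whether the effect comes from losing your protein or from an off-target action of the hairpin, and an independent RNAi line is exactly the test for that. I'm quite confident that you needn't change anything. Go ahead with the second line under the same conditions, which will also let you compare it directly with the pilot.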